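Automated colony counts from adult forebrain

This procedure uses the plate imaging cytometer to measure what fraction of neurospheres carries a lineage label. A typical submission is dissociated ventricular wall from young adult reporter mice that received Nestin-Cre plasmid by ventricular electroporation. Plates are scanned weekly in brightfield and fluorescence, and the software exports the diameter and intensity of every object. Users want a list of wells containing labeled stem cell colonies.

1. Review the labeling route before booking scans. Ventricular electroporation chiefly marks the ependymal layer and yields essentially no labeled spheres, whether the promoter is Nestin, GFAP or CAG. An eight-week chase does not fix this.

2. Use tamoxifen-treated GFAP-CreERT2 reporters, because their labeling does not depend on plasmid uptake at the ventricular surface. Deeper astrocytes will also be marked.

3. Start with about three mice per route, since few electroporation conditions have been examined. Section parallel animals to exclude failed delivery.

4. Lock a diameter gate that excludes clusters of 5-10 cells. Electroporated cells make these, and the software will otherwise report them as hits. They are most numerous around day 14 and have largely faded by day 28.

5. Replate flagged wells, because an image cannot establish self-renewal. Stalled clusters do not survive passage.

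6. Report the labeled fraction, p, among gated spheres. Mice required equals target labeled spheres divided by (p × spheres per mouse). For zero among N, report 3/N as a rough 95% upper limit that ignores animal variation, and change the labeling route.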